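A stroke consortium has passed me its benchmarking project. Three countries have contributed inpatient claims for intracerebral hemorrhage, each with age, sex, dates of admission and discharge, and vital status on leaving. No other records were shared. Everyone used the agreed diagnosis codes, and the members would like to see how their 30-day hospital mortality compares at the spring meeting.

I should compare the countries with all same-day stays removed, alongside the usual calculation, unless they prove to record early deaths alike. A severe brain bleed can kill within hours. If one country bills that death as an admission and another as an emergency visit, the more complete recorder will rank worse despite our shared codes.

I will ask each partner about billing and inspect the share of deaths on day zero. Then, in all three files, I will delete stays that begin and end on the same date, including those of survivors. Mortality becomes the remaining deaths divided by the remaining stays. Both versions need age and sex standardization and identical transfer rules.

I am borrowing this approach from myocardial infarction, and I cannot assume that it works equally well for hemorrhage. To check, I will request counts of unadmitted emergency deaths with hemorrhage listed first, add them to the original deaths and cases wherever omitted, and compare ratios. My trimmed rates will understate mortality and hide some early care, which the members need to hear.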